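A pass-or-fail rule designed around typical examples will reject genuine ones that behave differently.

In drug-site mapping, a light-activated copy of a drug tags the places where it binds. Investigators often count a site only if excess ordinary drug blocks tagging. Weakly binding, greasy drugs can fail to protect real sites, possibly because both molecules fit at once.

In studies of membrane complexes, capturing one protein should bring down its partner, and vice versa. Yet true partners often appear in just one direction, perhaps because subunits separate during capture. In both cases, a confirming test has become a veto.

**Exercise**

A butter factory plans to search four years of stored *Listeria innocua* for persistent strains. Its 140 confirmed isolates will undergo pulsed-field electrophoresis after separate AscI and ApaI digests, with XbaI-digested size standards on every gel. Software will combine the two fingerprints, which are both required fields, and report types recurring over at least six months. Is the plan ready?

**Solution**

The required fields let one missing result cancel a good one, so any group that consistently lacks it will vanish. AscI supplies the initial evidence, like the tag or first capture, and ApaI holds the veto. Whole *L. innocua* clones can be ApaI-untypeable, including dominant residents, so the factory risks underestimating persistence.

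Revise the plan to cluster all acceptable AscI patterns. Add a control known to cut with ApaI, because the XbaI standard says nothing about that enzyme. Repeat failures once from fresh plugs. When the control works and the plug cuts with AscI, enter a second failure as "ApaI non-typeable" within the pulsotype, distinct from "not tested". Finally, verify that the software retains those isolates.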